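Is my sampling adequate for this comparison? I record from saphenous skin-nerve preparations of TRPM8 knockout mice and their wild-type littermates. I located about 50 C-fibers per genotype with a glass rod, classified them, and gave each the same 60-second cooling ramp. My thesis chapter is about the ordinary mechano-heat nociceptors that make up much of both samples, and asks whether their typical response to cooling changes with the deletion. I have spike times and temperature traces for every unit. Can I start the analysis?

Best answer: Yes, go ahead with the units you have.

Searching with a rod causes trouble when you want to describe all the cold sensitivity left in a knockout. A class that never appears among n units could still make up about 3/n of the population, or 6% in a sample like yours. If those few fibers fire strongly, missing them understates what remains. That question calls for a separate search in each genotype, with ice held just above warm skin.

Your chapter, however, concerns ordinary mechano-heat nociceptors. They are common and the rod finds them readily, so an unseen rare class would not alter your description of them. Adding ice-located units would actually tilt your sample toward strong responders.

For each genotype, divide the number of cold-responsive mechano-heat units by the number of mechano-heat units cooled, and give a confidence interval. Among responders, compare spike count, peak rate and threshold, allowing for units that came from the same mouse. Name the fiber type in your conclusion so that readers know what it covers.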